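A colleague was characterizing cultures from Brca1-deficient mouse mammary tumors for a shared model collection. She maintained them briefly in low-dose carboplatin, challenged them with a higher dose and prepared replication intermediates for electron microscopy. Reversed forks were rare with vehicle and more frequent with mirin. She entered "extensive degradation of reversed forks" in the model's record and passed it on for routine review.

The entry should read "reversed-fork frequency is mirin-sensitive" until there is more evidence. Earlier platinum exposure may have increased PRIMPOL repriming, so that few forks reversed in the first place. Mirin also affects that pathway, reducing visible gaps and possibly favoring reversal. Her result therefore fits both histories.

She needs a direct test of strand loss. Matching DNA fiber experiments should include cultures given only the challenge, to show that mirin-sensitive shortening is detectable. If the pre-exposed cultures shorten in the same way, her original wording is supported.

She also needs reversal counts from Brca1-restored cells without mirin, with and without the low dose. These cells protect regressed arms, so even a modest reproducible decline suggests reduced formation. Combined with intact tracts and more gaps in the tumor cultures, that would overturn her entry, although short resection would remain possible.

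Evidence for redirection is thin and may not extend to these tumors. She can start by rescoring her images for internal daughter-arm gaps. Fewer gapped forks with mirin would show an effect beyond arm protection.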